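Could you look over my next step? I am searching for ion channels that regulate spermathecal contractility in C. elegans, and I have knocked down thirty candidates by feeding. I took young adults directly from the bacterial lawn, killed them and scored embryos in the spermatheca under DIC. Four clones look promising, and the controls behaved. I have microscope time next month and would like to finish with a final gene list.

The usual plan would be to film your four hits and discard the rest, but that can lose real regulators. Normal occupancy can conceal a knockdown that fails most transits when immobilized, possibly because locomotion helps deliver embryos. How often this happens is unknown, as only one gene supports it.

Keep the four, and book time for the apparent negatives, starting with relatives of your hits. Record first ovulations in bead-immobilized worms beside matching controls, treating transits unfinished at 30 minutes as failures. Eliminate channels only when counts and movies both look normal, and list anything unfilmed as unresolved.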